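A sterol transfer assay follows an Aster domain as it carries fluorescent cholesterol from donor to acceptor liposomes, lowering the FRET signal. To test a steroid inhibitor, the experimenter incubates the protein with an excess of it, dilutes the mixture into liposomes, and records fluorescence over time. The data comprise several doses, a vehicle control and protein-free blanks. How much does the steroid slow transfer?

Transfer rate follows the fraction of unoccupied protein. That fraction starts near zero, then probably rises as membranes take up steroid. Hence a dose-dependent lag precedes rapid transfer, and initial slopes overstate sustained inhibition.

It follows that the steroid should reach the membranes first. Incubate it with liposomes for two minutes, add protein last, and calculate inhibition = 1 − v(steroid)/v(vehicle) from blank-subtracted initial slopes of lag-free traces. Because uptake is only inferred, compare both orders at matched concentrations. The lag should nearly vanish, with inhibition incomplete either way.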